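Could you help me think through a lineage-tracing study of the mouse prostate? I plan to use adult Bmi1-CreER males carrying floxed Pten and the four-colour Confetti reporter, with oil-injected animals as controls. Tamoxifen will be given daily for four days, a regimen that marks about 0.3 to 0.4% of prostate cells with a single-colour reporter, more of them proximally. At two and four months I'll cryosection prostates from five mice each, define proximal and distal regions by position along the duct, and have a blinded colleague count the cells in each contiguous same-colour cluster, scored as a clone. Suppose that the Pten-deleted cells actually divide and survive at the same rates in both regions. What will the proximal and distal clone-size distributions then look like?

Tamoxifen both labels cells and could create apparent clones by marking neighbours independently. Even if proximal labelling reached 1%, with about six neighbours per cell and three or four colours, only roughly 2% of labelled cells would have a matching neighbour. Confetti usually labels less efficiently than a single-colour reporter, reducing this further. Bmi1-expressing cells would need to be tightly clustered and efficiently recombined to shift the distribution appreciably, which a sample shortly after induction could check.

Tamoxifen also perturbs hormone signalling, but four days of dosing is brief against months of growth, and the oil should contribute little. Cre can recombine Confetti without deleting both Pten alleles, leaving some small, Pten-intact clones. These would bias the comparison only if their proportion differed substantially by region, and nothing given suggests that.

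The proximal and distal distributions should therefore look much the same once expressed as fractions of each region's clones. Both should be right-skewed, with many small clones and a few large ones, and shift similarly towards larger sizes by four months. The proximal region will contain more clones, and so perhaps the largest single example, but its typical clone should be no bigger.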